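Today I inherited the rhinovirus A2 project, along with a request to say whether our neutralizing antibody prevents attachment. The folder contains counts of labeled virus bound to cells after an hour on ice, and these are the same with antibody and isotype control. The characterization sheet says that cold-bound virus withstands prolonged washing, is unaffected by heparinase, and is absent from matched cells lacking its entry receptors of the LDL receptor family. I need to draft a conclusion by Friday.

My first question is what the cold counts represent. They can deceive when a virus attaches in stages, as cytomegalovirus does, with loose tethering to heparan sulfate on ice and firmer receptor binding after warming. An inhibitor could then reduce stable attachment without changing the cold signal, and I would need a 37°C arm.

The characterization sheet answers that question. This virus holds firmly in the cold, needs its entry receptors to do so, and does not depend on heparan sulfate. The assay is therefore already measuring the interaction I care about, and I can read it in the usual way.

I will subtract the background from receptor-negative cells, calculate the antibody-to-isotype ratio for each replicate, and report its confidence interval. I will also confirm that the binding wells received the neutralizing dose. If the ratio is close to one, my draft will say that the antibody spares receptor attachment under these conditions and probably acts later. Deciding between uptake and uncoating will take a separate experiment.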